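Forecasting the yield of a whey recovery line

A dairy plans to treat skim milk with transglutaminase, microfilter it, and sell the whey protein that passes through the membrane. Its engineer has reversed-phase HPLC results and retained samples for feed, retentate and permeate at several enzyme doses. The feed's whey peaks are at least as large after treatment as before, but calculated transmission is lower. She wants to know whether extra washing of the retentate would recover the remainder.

Washing can recover only protein that is able to cross the membrane, so begin with what a peak represents. In the control, its area is A₀ = kC₀, where C₀ is monomer concentration and k is detector response. After treatment, a fraction f survives, and overlapping material adds an area X:

A = kfC₀ + X, so A/A₀ = f + X/A₀.

One measurement cannot determine both f and X. Suppose converted casein amounts to twice the whey protein. At equal response, co-elution of one twentieth of it would conceal the loss of one tenth of the whey monomers. Cross-linked products are the probable source of X, although their identity and contribution are unestablished.

If the membrane retains them, they also inflate the retentate reading. Transmission then looks too low, and the engineer may try to wash out free whey protein that is not there. She therefore needs independent measurements.

1. Assemble milks given 0, 1, 2 and 3 U/g protein, incubated and inactivated alike. Add unheated milk to isolate the heat effect.

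2. Calculate A/A₀ against the heated control. Because f cannot exceed one, an excess beyond repeatability reveals interference. A value near one settles nothing.

3. Make the decisive check by non-reducing SDS-PAGE on a 4–20% gel with milk protein standards. Cross-linked products migrate more slowly, so fading whey monomer bands show f falling. Quantifying f requires calibrated densitometry.

4. Adjust each stream to pH 4.6, filter at 0.45 µm, and determine nitrogen by Dumas combustion. Soluble protein equals (filtrate nitrogen − non-protein nitrogen) × 6.38 × dilution factor. Inspect the filtrates on a gel, since this bulk figure includes any acid-soluble cross-linked material.

5. From these concentrations, calculate retention as treated feed divided by control feed, and transmission as permeate divided by retentate.

Base the washing forecast on that checked feed concentration and transmission. The chromatograms alone cannot justify it.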